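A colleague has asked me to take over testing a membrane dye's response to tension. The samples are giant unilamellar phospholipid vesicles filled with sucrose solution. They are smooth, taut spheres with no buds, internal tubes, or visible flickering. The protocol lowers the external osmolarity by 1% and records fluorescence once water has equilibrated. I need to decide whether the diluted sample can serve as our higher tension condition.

Swelling raises tension when a membrane has no spare area to release. Folded cells such as neutrophils can enlarge without measurably tightening, although reports are mixed and each cell type needs checking. These vesicles are already taut and have no folds, so incoming water must stretch the bilayer. A volume gain near 1% requires about 0.7% more area, below the few percent that typically causes rupture. I will use the diluted sample as the higher tension condition, follow the protocol, and discard any leaking vesicles as usual.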